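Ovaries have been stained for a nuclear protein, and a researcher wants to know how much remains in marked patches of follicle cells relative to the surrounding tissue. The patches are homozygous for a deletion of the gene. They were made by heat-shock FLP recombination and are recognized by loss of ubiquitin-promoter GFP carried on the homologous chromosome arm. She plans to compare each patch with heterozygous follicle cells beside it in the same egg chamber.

Measured intensity is I = B + kP, where B is background, k is staining efficiency and P is protein. Adjacent cells share k, so:

P(patch) / P(neighbor) = [I(patch) − B] / [I(neighbor) − B].

This measures depletion provided the manipulation spares the neighbors. Gal4-driven RNAi can break that condition by silencing beyond visible GFP, as c587 does in cap cells. Here there is no driver or hairpin, and one recombination event removes both gene and marker. Heterozygous neighbors keep their working copy, so she can use the ratio as planned.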